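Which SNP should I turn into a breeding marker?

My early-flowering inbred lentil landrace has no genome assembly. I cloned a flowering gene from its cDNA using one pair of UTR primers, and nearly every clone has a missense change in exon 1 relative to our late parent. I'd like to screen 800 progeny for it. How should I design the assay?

First establish where that SNP lives. Even inbreds can express duplicated first exons, and differing 5′ UTRs can let one primer make a minor transcript dominate the clones. Your SNP might distinguish two copies present in both parents.

Amplify both parents' cDNA with two non-overlapping 5′ UTR forward primers, separately, keeping the reverse primer constant. Tally about twelve clones per reaction. If the primers disagree or another sequence recurs, sequence the genomic locus, including upstream, and assign each form to a copy or allele. Then design your marker around a confirmed parental difference.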